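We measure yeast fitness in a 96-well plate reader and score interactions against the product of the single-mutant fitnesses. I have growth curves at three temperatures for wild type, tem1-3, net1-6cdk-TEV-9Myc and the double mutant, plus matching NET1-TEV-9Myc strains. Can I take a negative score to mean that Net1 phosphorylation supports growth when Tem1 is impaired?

That reading could give the substitutions the wrong sign. Tagged net1-6cdk reportedly worsens mitotic exit mutants, whereas the untagged allele suppresses them. Your tagged wild type cannot reveal effects requiring both tag and mutation, whichever instrument measures growth.

Move only the substitutions into native NET1 scarlessly, sequence through the native stop codon, and cross again. Score several independent doubles against siblings below and above the tem1-3 growth limit. Evidence for the reversal is limited, so run wild-type and mutant NET1, each tagged and untagged, and base your conclusion on the untagged pair.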